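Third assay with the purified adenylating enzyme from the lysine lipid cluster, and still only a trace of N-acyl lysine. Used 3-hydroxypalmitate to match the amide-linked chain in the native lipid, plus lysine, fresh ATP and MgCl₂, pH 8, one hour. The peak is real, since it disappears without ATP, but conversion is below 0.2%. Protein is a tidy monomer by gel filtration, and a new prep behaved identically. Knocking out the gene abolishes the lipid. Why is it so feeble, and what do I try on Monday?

My best bet is that I'm offering the wrong acyl substrate. A ligase of this kind can give far more product with plain fatty acids than with the 3-hydroxy acid its mature lipid implies, though mine may differ. Two identical, well-behaved preps argue against bad protein.

On Monday I'll compare myristate, palmitate and stearate with 3-hydroxypalmitate, each sonicated in Triton X-100 (0.05% final), and look for each N-acyl lysine. Strong conversion would show that the enzyme is healthy, without proving which acid it uses in cells.

If those are feeble too, any second, ester-linked chain might go on first, so the enzyme would want the 3-acyloxy acid. I'll try a lipid extract of the knockout, which may accumulate it, using labelled lysine and looking for the complete two-chain lipid. I'll also search that extract for the acid, and buy or make it to test at about 50 µM, with and without 0.02% Triton X-100.

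The next possibility is that the enzyme normally loads CoA or a carrier protein, and my trace is just lysine attacking the adenylate. I'll add 0.5 mM CoA to one tube, look for the thioester, and check the cluster for a carrier and transferase. Pyrophosphatase goes in another tube to exclude pyrophosphate inhibition, and I'll check that my acid includes the R enantiomer.

If nothing helps, I'll add knockout lysate to supply missing partners, then coexpress the whole cluster and remove genes one at a time.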